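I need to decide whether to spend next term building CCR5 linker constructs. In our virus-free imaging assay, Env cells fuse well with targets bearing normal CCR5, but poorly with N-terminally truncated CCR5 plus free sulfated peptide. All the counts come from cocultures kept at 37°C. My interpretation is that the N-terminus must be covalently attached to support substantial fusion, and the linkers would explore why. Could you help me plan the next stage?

Before cloning, find out whether free peptide supports substantial fusion when it is given enough time. Your counts cannot separate a need for attachment from slow assembly. Truncated CCR5 appears to take hours to engage after the peptide binds, and Env probably inactivates during that wait at 37°C. The resulting shortfall can be severalfold.

The essential change is a fusion-arrested preincubation with peptide present from the first minute. Preincubating the cells alone and supplying peptide shortly before warming leaves the slow step undone.

1. Determine how warm each target can be kept without fusing, including truncated targets with peptide. Plan on about 27°C for those and 18°C for normal CCR5. Avoid a shared 18°C incubation, which would hinder the truncated receptor and falsely favor your hypothesis.
2. Measure surface coreceptor and match the lines if possible. Otherwise report the difference, as twofold can matter considerably.
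3. Mix effectors, targets and 200 μM peptide at once, with peptide-free truncated and normal targets in parallel. Hold for two hours at their respective temperatures.
4. Leave the peptide in, warm to 37°C for two hours, and image. Confirm that wells given saturating gp41 inhibitor just before warming have essentially no dye transfer.
5. Calculate F = fused / (fused + unfused targets touching an effector), then rescue = 100 × [F(truncated with peptide) − F(truncated alone)] / F(normal).
6. Lengthen the hold until rescue plateaus. Include direct and late-peptide cocultures, since this timing is supported by only one Env and yours may differ.

If rescue approaches the normal level, attachment is dispensable under favorable conditions, and any linker project should ask how it improves speed or efficiency at 37°C. If the plateau stays low, attachment becomes a better candidate explanation, although you should also check that the peptide concentration is not limiting.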